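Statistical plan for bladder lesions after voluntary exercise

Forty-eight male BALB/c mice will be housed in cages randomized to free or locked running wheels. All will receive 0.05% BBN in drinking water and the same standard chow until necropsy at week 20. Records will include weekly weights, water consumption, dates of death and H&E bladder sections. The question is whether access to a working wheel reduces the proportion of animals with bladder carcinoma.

Bladder histology is an appropriate primary outcome here. It becomes misleading in BALB/c females on this dose and diet, whose cancers arise mostly in the renal pelvis or ureter and probably explain their early deaths. This experiment uses males, in which upper tract tumors are not expected by week 20, so the standard collection and schedule apply.

A pathologist unaware of allocation will classify each bladder by its most advanced lesion. Incidence in each arm will be the number with carcinoma divided by the number examined. We will report the difference between arms with a 95% confidence interval that accounts for randomization by cage. Stage will be a secondary outcome. Water consumption will be summarized by arm, because running could alter drinking and therefore BBN exposure.

Animals that die or reach a humane endpoint will undergo routine necropsy, and their readable bladders will be included. Missing diagnoses will be set to negative and then to positive in sensitivity analyses. Other organs will be sectioned when gross findings or unexplained illness warrant it.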